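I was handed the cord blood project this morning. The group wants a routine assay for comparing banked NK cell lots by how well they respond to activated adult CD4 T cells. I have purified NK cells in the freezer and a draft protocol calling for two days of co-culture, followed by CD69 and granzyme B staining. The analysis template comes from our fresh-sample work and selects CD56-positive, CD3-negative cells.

My first concern is whether these NK cells will still be CD3-negative at harvest. Activated T cells can pass CD3 to them, and weak CD4 staining can appear as well. A lot that engages T cells readily might lose its best responders from the gate and rank unfairly low.

So I need to mark the NK cells while they are still separate. I'll check purity, apply 5 µM CFSE for 10–15 minutes at room temperature, quench and wash. Each labelled lot will supply both its solo and mixed wells. Unlabelled NK cells will show whether the dye matters, and T cells alone will show background.

After an EDTA harvest, my denominator will be every live CFSE-positive singlet, with CD56 as confirmation and no CD3 or dim-CD4 exclusion. I'll inspect pulse width for conjugates.

The evidence is sparse and I can't assume cord blood behaves identically, so I'll log the fraction the template would miss for each lot. I also won't blame gating for a modest granzyme B drop, which can accompany improved killing.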